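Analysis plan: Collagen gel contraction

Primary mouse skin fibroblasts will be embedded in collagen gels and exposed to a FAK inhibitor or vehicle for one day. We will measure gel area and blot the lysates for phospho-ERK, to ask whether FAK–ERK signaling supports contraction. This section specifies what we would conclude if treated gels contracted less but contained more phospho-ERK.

We will not classify that outcome as failed inhibition. PF-573228 can raise phospho-ERK while inhibiting FAK in subconfluent Caco-2 cells in serum. Results vary among laboratories, making this a possibility to check in fibroblasts. Identically prepared drug and vehicle gels will be harvested at one hour and one day for FAK-pY397, phospho-ERK and both totals. Reduced normalized pY397 will define inhibition. Any accompanying ERK increase will be reported, then tested with a dose series and FAK knockdown before we attribute it to FAK.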